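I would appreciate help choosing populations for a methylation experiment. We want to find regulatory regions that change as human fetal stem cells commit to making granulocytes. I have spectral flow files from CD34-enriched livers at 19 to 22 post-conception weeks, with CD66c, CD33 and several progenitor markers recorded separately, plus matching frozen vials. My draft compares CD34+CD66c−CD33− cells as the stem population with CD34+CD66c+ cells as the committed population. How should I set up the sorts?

Check those population labels before paying for libraries. In second-trimester liver, CD66c, like CD33, extends broadly across CD34+ cells. Your committed sample could contain most of the compartment, including phenotypic stem cells, while the double-negative sample could be a small, unrepresentative remainder. Their methylation differences would then say little about commitment.

First, confirm that your files include CD34, CD38, CD45RA, CD90 and CD49f, ideally with CD201 and GPI-80. You also need Fc blocking, fetal fluorescence-minus-one controls and adult blood mononuclear cells for comparing intensity. Run a small pilot if anything is missing, keeping the lineage markers separate. Let the controls place the cutoffs, even if the bulk of the cells ends up positive.

Next, transform with asinh(x/cofactor), tuning the cofactor until background is unimodal. Put the same number of live singlets from each sample into one UMAP and make sure that fetal clusters draw on multiple donors. Color the CD34+CD38−CD45RA− area by CD66c and CD33, concentrating on where stem markers converge. Confirm this on each donor's two-parameter plots, noting brightness as well as frequency.

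Then calculate what share of phenotypic stem cells each negative gate, and the two together, would reject. Unless it is negligible, drop those requirements and avoid both antibodies in any pre-sort depletion. I would sort CD34+CD38−CD45RA−CD90+CD49f+ cells as the stem-enriched group and validate a candidate granulocyte progenitor gate with colony assays.

Finally, budget for the scarcest population. The number to thaw is the library's cell requirement divided by (gate frequency × viability × CD34 purity × recovery). Read combined gate frequencies straight from the files, because multiplying individual percentages assumes independence.

Published support for this pattern is thin and offers no dependable percentages. Recheck titration, unmixing and another clone if yours looks odd. Overlap with stem markers also does not prove that CD66c+ cells engraft, which would take transplantation of sorted cells.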